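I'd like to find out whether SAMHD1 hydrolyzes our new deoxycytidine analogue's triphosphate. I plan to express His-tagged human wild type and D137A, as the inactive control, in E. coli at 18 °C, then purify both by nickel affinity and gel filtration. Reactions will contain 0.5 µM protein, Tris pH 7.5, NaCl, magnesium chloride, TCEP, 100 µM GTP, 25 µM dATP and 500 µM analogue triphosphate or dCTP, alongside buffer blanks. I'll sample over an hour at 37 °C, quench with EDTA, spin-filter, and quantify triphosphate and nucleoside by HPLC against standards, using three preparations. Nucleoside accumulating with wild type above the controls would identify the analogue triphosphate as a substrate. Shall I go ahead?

SAMHD1 has to assemble before it can cut, so we should first check that the mixture allows this. GTP fills the first allosteric site and dATP fills the second, which means the analogue need not activate the enzyme itself. However, dATP is also a substrate, so it will compete and be consumed. The analogue starts in twentyfold excess, and activated tetramers can persist after free activator falls. Depletion might bend the time course, but it is unlikely to hide reasonable turnover and cannot create analogue nucleoside.

The purification could bring along bacterial phosphatases that release nucleoside stepwise. Gel filtration should reduce them, and D137A prepared the same way should carry a similar background. That mutation disables guanine-dependent activation rather than the catalytic centre, but any residual activity would narrow our difference rather than produce a false positive. Nickel exposure might disturb the enzyme's metal site, and oxidation might affect its cysteines, but dCTP turnover will tell us whether each preparation works. TCEP protects those cysteines without appreciably binding magnesium.

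Then we come to the workup. EDTA stops the reaction by removing magnesium without denaturing the protein, so tightly bound metal could allow brief further turnover. Filtration removes the enzyme, and any such turnover would still be SAMHD1 acting on the analogue. The membrane might retain some nucleoside, but near-total loss of a small, polar compound is unlikely, and we are also following triphosphate disappearance. Buffer blanks cover spontaneous breakdown. Deoxyadenosine and any guanosine will appear on the chromatogram, but they should be distinguishable from a cytidine analogue run against its standard.

None of these risks looks large enough to justify a change, so go ahead as planned. I am fairly confident that nucleoside accumulating above both controls would identify the analogue triphosphate as a substrate under these conditions.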